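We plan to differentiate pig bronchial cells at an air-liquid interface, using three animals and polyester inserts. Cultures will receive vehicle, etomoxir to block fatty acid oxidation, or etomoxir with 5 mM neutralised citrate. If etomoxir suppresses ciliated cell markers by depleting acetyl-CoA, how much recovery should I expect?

Your prediction depends on the remedy doing nothing except repair. When a remedy also depresses the readout, even perfect repair should reach only the level that the remedy itself allows. Citrate could therefore give no recovery although your explanation is right.

In mouse airway cultures, 5 mM citrate or acetate can prevent differentiation despite pH adjustment, perhaps by feeding back on oxidation. For pig cells this is only a suspicion. Add a sodium-matched, citrate-only group and inspect its markers before assaying acetyl-CoA. If they drop, lower the dose.

Separately, leave oxidation running and inhibit SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA. This can reduce ciliation, though findings vary between labs. If cilia develop normally, verify that histone acetylation fell, and try knockdown or BMS-303141 before believing the negative.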